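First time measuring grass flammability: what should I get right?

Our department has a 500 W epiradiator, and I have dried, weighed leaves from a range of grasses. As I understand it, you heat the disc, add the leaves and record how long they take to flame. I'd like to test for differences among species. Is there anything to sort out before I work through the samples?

Best answer: Lift the samples about 1 cm off the disc on 2-mm wire mesh, aiming for 370–400 °C measured at the empty mesh. Grass laid on the disc itself can catch instantly, so every species scores nearly zero, and neither repeats nor faster video is likely to separate them. With the gap, expect roughly 1–4 s.

Support for those exact settings is slim, so check with your finest, driest leaves. Increase the gap if flames appear about as quickly as you can load, confirm that your coarsest leaves still flame, and use that height throughout.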